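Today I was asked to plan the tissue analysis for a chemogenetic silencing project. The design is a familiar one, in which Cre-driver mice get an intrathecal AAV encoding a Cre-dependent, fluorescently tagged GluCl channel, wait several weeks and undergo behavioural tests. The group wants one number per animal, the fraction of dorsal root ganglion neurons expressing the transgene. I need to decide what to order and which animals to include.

What matters most is which molecule I detect. The tag invites immunostaining, yet this route can leave too little channel protein in each neuron for a dependable yes or no. I would largely be measuring my choice of threshold. Amplified in situ hybridisation for the tag's mRNA avoids relying on protein, so I will order that kit before anyone culls.

Next I need a definition of background. Matching fixed cryosections will go through the same run with a negative-control probe, while a positive-control probe tells me whether the RNA survived. With neurons costained and imaging held constant, anything above the negative mean plus two standard deviations counts. I will divide by all neurons examined, aiming for 300 or more each.

The animal request must include Cre-negative mice receiving the same virus, as leak cannot appear where no vector was given.

My number will describe transcripts and cannot prove channel function. The doubt about antibodies is also anecdotal, so I would reconsider if pilot staining gave clear positives that agreed with hybridisation on neighbouring sections.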